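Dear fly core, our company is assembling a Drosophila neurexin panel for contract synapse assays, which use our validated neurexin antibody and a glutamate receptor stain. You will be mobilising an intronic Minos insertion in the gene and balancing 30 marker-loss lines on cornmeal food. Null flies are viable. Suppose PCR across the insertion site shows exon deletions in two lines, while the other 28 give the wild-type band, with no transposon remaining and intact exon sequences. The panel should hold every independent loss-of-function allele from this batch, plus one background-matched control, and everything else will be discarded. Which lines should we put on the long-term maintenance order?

The two exon deletions are good loss-of-function candidates, but because the rest will be discarded, the harder issue is what a wild-type band proves. Minos usually excises cleanly, leaving a footprint of a few bases that should be harmless in an intron unless it touches a splice signal. Mostly clean excisions would therefore be unsurprising. The transposase source could cause further movement, but it is crossed out during balancing, and cornmeal food has no bearing on the genotype.

The balancer matters more, because besides holding the excision chromosome it carries its own intact neurexin gene. If a deletion removes either primer site, that chromosome gives no product, and a balanced fly yields only the balancer's band. It would show the normal size, no transposon and perfect exon sequences. Your two deletions were detectable because both primer sites survived, whereas larger ones could be sitting among the 28. Nothing in your description says that the DNA came from homozygotes.

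This is cheap to resolve, since nulls are viable and you already have a validated antibody. Staining homozygotes removes the balancer's contribution and also catches rearrangements that stop expression while sparing exons. The glutamate receptor stain cannot do this job, as it reports a downstream phenotype, but it will usefully mark the synapses. A line giving no homozygotes may have a deletion extending into an essential neighbour, so it needs examining over a known neurexin deletion.

The control should be a clean excision from this batch, sharing the mutants' starting chromosome. Choosing it by PCR alone could give you a null as your reference.

Don't finalise the order at three lines. Hold all 30 and stain homozygotes for neurexin, placing any line without homozygotes over one of your deletions, once confirmed null. Then order the two deletions, every additional independent line with lost or clearly reduced neurexin, and one clean excision with normal staining. There may well be no extra alleles, but this PCR cannot exclude them.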